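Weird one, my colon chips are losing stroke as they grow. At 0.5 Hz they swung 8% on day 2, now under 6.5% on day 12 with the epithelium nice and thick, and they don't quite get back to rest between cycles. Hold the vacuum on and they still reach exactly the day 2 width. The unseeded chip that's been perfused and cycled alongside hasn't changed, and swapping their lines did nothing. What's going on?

Your chips are most likely being damped by the epithelium as it grows. Reaching the same width on a hold means the elastic stiffness has barely changed, while a smaller swing and incomplete return mean they now move too slowly to finish in the one second available each way. The control and line swap clear the pump, tubing and PDMS ageing.

There are three places the drag could come from:

1. The thick epithelium and its mucus are my best bet. Both are viscoelastic, so they can slow the recoil substantially while being too soft to affect a sustained pull. This isn't seen in every setup, so confirm it as below. A gentle flush with warm medium may help if mucus contributes, but the tissue's share isn't a fault to fix.

2. Growth or shed material may be restricting the channels or outlets. Stretching shifts medium in and out, so a narrowed path acts like a shock absorber. Briefly open the fluid ports to drops of medium in the hood. If the stroke returns, clear the outlets or fit shorter, wider tubing.

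3. Liquid in the seeded chips' vacuum channels or ports would also slow them, and would stay put when you swapped lines. Look under the microscope and aspirate any you find.

To confirm the lag, film one seeded chip and the blank at 0.5, 0.2 and 0.1 Hz. The swing should climb towards the held strain as you slow down. Then release a hold abruptly, film at ten or more frames per second for at least five seconds, and fit an exponential to the return to get its time constant. If flushing and opening the ports change nothing, trypsinise a spare chip for about an hour, check the cells are gone and repeat on the same line. A drop to the blank's value points to the cell layer. You could then track recoil as a contact-free sign of tissue integrity, checked against junction staining.

For the next run, I'd use 0.15 to 0.2 Hz from the start, which is usual for gut chips, and measure both peak and trough every few days. If you need 0.5 Hz, try a squarer waveform with a longer release, and report the measured strain. Avoid simply raising the vacuum, because that also increases the stretch left between cycles.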